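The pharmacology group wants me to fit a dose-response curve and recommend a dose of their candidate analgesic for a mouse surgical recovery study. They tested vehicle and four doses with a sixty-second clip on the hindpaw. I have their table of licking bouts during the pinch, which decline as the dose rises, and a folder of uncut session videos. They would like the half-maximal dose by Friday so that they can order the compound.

Before fitting anything, I need to know what the mice did instead of licking. If the compound worsens pain, they may have switched to shaking the paw. That could give me a convincing downward curve, and I would recommend a sensitizing dose for animals recovering from surgery.

I will fix three main outcomes before opening the videos: shaking time under the clip, licking under the clip, and licking once it is off. The first and last are what the table lacks, and they decide how I read it.

From each video I need a post-dose baseline, the clip minute, and an equal stretch after removal. I will try five minutes and verify that vehicle mice settle well within it. If the footage ends too soon, we need new sessions. In each stretch I will log the onset and end of every shaking and licking episode, giving seconds and bouts. Individual licks are too quick to tally.

Should the fit need a single response, I can use (shaking seconds + licking seconds) / observed seconds for the clip minute, with overlap counted once. It is unvalidated and could mask a swap, so both component curves will go beside it.

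Any dose that increases shaking and prolongs licking afterward is heightening the response. I will call a dose analgesic only when responding drops without a replacement pain behavior and the mice move normally. That means checking the baseline for drug-induced shaking or licking, noting jumps and escape attempts, and asking for open-field data on movement and hypervigilance.

Support for one behavior crowding out the other is slim, so I will plot them mouse by mouse and read the bout timelines. I also want the direction confirmed with mustard oil, since a null heat or formalin test would not settle it. Then I can recommend a dose.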